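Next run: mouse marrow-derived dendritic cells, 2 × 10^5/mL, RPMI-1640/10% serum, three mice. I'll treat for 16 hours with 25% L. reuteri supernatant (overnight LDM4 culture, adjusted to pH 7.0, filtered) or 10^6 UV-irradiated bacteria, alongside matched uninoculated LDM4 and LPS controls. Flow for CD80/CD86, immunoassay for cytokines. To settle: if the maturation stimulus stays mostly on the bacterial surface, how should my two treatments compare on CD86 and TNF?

The irradiated bacteria should give clearly higher CD86 and TNF than the supernatant. UV leaves the cell wall largely intact, whereas filtration removes the bacteria and passes only shed or secreted material. Supernatant should sit near uninoculated LDM4, perhaps a little above it, with LPS confirming that the cells can respond.

Could the supernatant look weak simply because fermentation products harm the dendritic cells? The uninoculated control wouldn't reproduce that. However, acidity is the main hazard, and I've neutralised it. Fourfold dilution should leave roughly 5–15 mM lactate, which these cells generally tolerate for 16 hours in 75% complete medium. It might trim TNF, but is unlikely to erase a strong maturation response. Substantial reuterin production needs glycerol, which I'm not adding. Serious cell loss would also be evident during routine live-cell gating.

The prediction stands. In cultures from each mouse, I expect a clear rise in CD86 and TNF with irradiated bacteria, and little or only modest induction with supernatant.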